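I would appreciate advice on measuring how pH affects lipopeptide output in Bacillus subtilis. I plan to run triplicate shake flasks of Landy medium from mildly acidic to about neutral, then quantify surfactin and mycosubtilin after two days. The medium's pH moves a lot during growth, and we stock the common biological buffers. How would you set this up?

Give every pH condition 100 mM MOPS and no other buffer. Although MES suits your acidic end on paper and limits drift a little better, 100 mM can depress both products severalfold, creating a false pH trend.

Extend the run to at least three days, measuring pH and titers morning and evening. Two days can be too early for surfactin, and a single harvest hides any rise and fall in mycosubtilin.

How widely MES does this remains unclear. Parallel MES and MOPS flasks started at pH 6.5 will show whether your titers are affected.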